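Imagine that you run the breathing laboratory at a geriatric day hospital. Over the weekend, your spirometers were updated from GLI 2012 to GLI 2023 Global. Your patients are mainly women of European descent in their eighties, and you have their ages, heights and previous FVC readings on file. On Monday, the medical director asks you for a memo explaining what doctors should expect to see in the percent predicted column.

A quick memo promising higher scores would have the direction wrong for most of these patients. At average height, the new predicted FVC passes the old European prediction at about 78 in women and 91 in men, and sooner in tall people. Beyond that point, percent predicted drops.

How can a pooled value exceed every group? The model was fitted afresh, with one weight per ancestry group and sex. Europeans dominate the oldest data, and their larger volumes apparently flatten the decline. That explanation is unconfirmed, although with reference counts you can check each group's weighted share by age.

So evaluate both equations at your patients' ages and heights, by sex, and find the crossings. Multiply each old score by old prediction over new prediction. Then compare yearly decline, taking this year's prediction minus next year's as a percentage of this year's. The slower new decline can make stable patients seem to worsen.

Repeat with GLI 2012 Other, which preserves the old trajectory, and show it beside the recommended GLI 2023 when conclusions differ. We still do not know which better describes healthy old age.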